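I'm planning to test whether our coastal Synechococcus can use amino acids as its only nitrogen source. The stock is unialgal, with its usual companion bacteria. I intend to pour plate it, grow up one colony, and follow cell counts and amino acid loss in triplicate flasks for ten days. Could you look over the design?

That single colony may carry heterotrophs, as pour-plate colonies often do, and they could turn your amino acids into ammonium.

Some strains come clean on filters, so try that first. Lay a 0.2 µm polyethersulfone filter on 0.3% Pro99 seawater agarose containing 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 live Henriciella helpers/mL. Apply 10 µL spots at 125 cyanobacteria/mL, dry completely, seal and incubate for four to six weeks. Screen many picks with marine broth and SYBR Green flow cytometry. Replate dirty ones, and start your flasks only with a confirmed clean line.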